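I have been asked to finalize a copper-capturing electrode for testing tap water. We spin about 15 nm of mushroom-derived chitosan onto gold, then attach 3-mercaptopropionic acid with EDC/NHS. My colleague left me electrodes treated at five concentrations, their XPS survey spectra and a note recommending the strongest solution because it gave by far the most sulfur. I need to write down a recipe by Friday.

Where is that sulfur sitting? My chitosan is only adsorbed, and a small thiol binds gold strongly. In excess it may push the polymer off, so the most sulfur-rich electrode could have the least coating.

I need to establish which films survived before ranking them. I will make buffer-only and EDC/NHS-only controls, check that the complete mixtures are near pH 6.5, since acid dissolves chitosan, and measure dry thickness by ellipsometry. Then I will requantify the surveys with Au 4f included. Anything thinner than the buffer control, with more gold showing, is out.

I also need high-resolution S 2p scans. Gold thiolate near 162 eV disqualifies an electrode, but its absence clears nothing, because thinning starts before that peak is detectable.

For the survivors, I will multiply total sulfur by the 164 eV area fraction and take the lowest concentration where the product levels off. Displacement is an inferred explanation, and my thiol may behave differently, so my own thickness readings must set the limit. Finally, I will soak the chosen electrode in tap water and confirm that film and thiol remain.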